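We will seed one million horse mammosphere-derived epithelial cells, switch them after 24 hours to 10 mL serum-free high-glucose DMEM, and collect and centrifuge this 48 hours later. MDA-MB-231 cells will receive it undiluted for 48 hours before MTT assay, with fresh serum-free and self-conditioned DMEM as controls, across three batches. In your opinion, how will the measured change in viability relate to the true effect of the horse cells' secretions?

Conditioned medium differs from fresh medium in what the cells have removed as well as what they have added. Because it will be used undiluted, it is worth estimating whether the horse cells could consume enough to starve the MDA-MB-231 cells.

Ten millilitres of high-glucose DMEM contains about 250 µmol of glucose and, in the usual formulation, 40 µmol of glutamine. One to two million cells over 48 hours would use roughly 10 to 30 µmol of glucose and a few micromoles of glutamine. That leaves glucose above 20 mM and most of the amino acid supply intact. The accompanying lactate, at a few millimolar, is well within what bicarbonate-buffered cultures routinely tolerate. Starvation would require a much denser culture, a smaller volume or considerably longer conditioning.

The controls support this reasoning. All groups lack serum, so serum withdrawal cannot explain a difference between them. The self-conditioned medium has also spent time on metabolising cells, providing a comparison for ordinary nutrient use and waste accumulation. Centrifugation removes detached horse cells, and three batches will show how reproducible the effect is.

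The measured change should therefore be a fair estimate of the true effect of the horse cells' secretions under these conditions. A reproducible fall in MTT signal against both controls can be read as secreted material reducing the viable, metabolically active MDA-MB-231 population.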